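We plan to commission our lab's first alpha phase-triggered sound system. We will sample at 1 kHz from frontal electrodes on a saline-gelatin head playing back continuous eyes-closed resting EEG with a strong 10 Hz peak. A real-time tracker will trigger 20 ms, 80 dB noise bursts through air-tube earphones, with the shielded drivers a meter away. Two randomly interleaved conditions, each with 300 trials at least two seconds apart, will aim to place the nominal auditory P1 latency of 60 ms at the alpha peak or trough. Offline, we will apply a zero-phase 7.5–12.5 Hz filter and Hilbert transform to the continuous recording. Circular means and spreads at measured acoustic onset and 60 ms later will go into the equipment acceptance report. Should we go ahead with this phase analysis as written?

The main concern with a zero-phase filter is that it draws on samples from both sides of each time point. In a person, the sound evokes a response with energy in the alpha band, which the filter can spread backward, biasing the apparent phase both at onset and 60 ms later. Here, however, the signal is prerecorded EEG passing through gelatin. It cannot produce a P1 or reset its rhythm, so the later samples simply improve the estimate of the ongoing phase.

The equipment could add its own stimulus-locked signal, but shielded drivers a meter away and air tubes leave little route for electrical pickup. An 80 dB burst delivered through an earphone is also unlikely to move frontal electrodes enough to rival strong alpha.

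Sound takes time to travel down the tube, roughly 1 m divided by 343 m/s, or 2.9 ms, and the tracker and audio hardware add further delay. Because the analysis uses measured acoustic onset, any uncompensated delay will appear as a phase offset, which is exactly what an acceptance test should reveal.

Phase could be poorly defined if alpha were weak or outside the passband, but the strong 10 Hz peak lies at its center. Natural waxing and waning is part of a realistic test. Filtering the continuous recording avoids epoch-edge effects, random interleaving protects the comparison against drift, and 300 well-spaced trials per condition should give precise circular means if the tracker locks reasonably well.

The 60 ms point needs no actual P1 to be meaningful, since it tests whether the system predicts phase at the nominal latency. At 10 Hz, the expected advance from onset is 0.060 s × 10 cycles/s × 360°, or 216°.

Yes, the analysis should go ahead as written. A working system should give condition means about half a cycle apart, near the peak and trough at 60 ms, probably with somewhat wider spreads there than at onset because the prediction extends further. Confidence is high that these measurements will fairly describe the equipment's targeting accuracy.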